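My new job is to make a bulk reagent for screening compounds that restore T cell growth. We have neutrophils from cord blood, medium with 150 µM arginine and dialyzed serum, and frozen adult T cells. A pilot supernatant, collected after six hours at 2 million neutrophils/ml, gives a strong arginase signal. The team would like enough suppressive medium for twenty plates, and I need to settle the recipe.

Most people would scale up the pilot, since the enzyme is already there. But that could give me a medium that increases proliferation. Neutrophils release a small stimulatory factor within minutes, whereas arginase takes about 48 to 72 hours of conditioning to dominate. The assay reports capacity, and I cannot count on transferred enzyme removing arginine before the T cells divide.

Harvest time comes first, then. I will collect at 30 minutes and 24, 48 and 72 hours, across 0.25 to 5 million cells/ml, with and without 1 mM nor-NOHA from the outset. I will measure arginine at harvest and include inhibitor-only and arginine-free controls. After 48 hours of activation and a 16-hour thymidine pulse, I will divide counts by the same donor's activated medium control.

A dense 72-hour culture is my likeliest recipe, although these timings have thin support and cord blood may differ. Before scaling up, I will confirm rescue with 1 mM arginine, allowing for overshoot. Candidate arginase inhibitors will need to be present during conditioning.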